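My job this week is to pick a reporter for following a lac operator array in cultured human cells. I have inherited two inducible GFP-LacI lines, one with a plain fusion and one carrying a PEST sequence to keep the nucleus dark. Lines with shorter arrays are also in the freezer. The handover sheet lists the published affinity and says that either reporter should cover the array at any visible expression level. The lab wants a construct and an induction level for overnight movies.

I can't take that coverage on trust. PEST promotes degradation, and destroying a bound molecule vacates its operator. With rate constants for dissociation, degradation and association, Kd,app = (koff + kdeg)/kon. LacI lets go slowly, so turnover could leave the array mostly empty at a concentration where stable protein fills it. Longer exposures are a poor remedy, since a spot r times dimmer needs about r² times the exposure when background shot noise dominates.

My default is therefore stable protein, weakly expressed. If I reclone, I'll also put GFP at the C-terminus, away from the DNA-binding domain, and use symmetric operators. Each may help severalfold. Nucleosome exclusion offers less and can wait.

Then I'll measure binding separately for each variant.

1. I'll image a range of induction levels with identical settings, including unlabelled cells for autofluorescence.
2. In every cell, I'll integrate the background-subtracted spot and a surrounding nuclear ring.
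3. I'll find the plateau where the spot stops brightening as background rises, and assume it represents N molecules, two per operator.
4. I'll calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. I'll fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, I can report only an upper bound.
6. I'll choose the lowest expression near saturation.

As checks, the plateau should scale with operator number, and my concentrations should agree with tagged proteins of known abundance. A partly occupied plateau would inflate my Kd.

In yeast the degron penalty can exceed tenfold, but that rests on one degron, which might also hinder binding directly. I'll read our penalty from spots at matched background instead of calculating it from half-life, using unsaturated cells because saturation would hide it.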